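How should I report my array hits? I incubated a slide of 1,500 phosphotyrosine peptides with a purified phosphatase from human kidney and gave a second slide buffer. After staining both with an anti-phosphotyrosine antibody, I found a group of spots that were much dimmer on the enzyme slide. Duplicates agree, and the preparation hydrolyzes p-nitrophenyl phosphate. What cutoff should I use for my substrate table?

**Best answer:** No cutoff can make these substrates. Enzyme sitting on a peptide can hide it from the antibody, and a contaminant can alter it. Either can be reproducible and sequence-selective, even in an active preparation.

First, test dependence on catalysis. Run buffer, enzyme and equally concentrated catalytic mutant, scoring well-stained spots as 1 − (treated/buffer). The mutant may give even more hits. Investigate shared ones before discarding any, because cysteine mutants can trap real substrates. Adding 100 µM orthovanadate, or separately 600 µM soluble phosphopeptide, should preserve signal, although both can also prevent binding.

Second, look for retained protein with an antibody against your phosphatase. Also strip enzyme and buffer slides before phosphotyrosine staining, using 6 M and then 3 M urea for 20 minutes each, followed by water. Signal that returns was masked.

Most importantly, measure product. Incubate soluble top hits, a random non-hit and a known substrate with enzyme, stop timed samples with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC. Hits should convert and the non-hit should not.

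Until then, title your table "Candidate substrates showing reduced antibody signal."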